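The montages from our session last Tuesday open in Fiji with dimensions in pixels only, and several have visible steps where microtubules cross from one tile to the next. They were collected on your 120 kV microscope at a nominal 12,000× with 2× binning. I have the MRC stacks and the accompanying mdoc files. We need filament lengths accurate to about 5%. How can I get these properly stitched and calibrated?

Restitch the original stacks in IMOD, since the steps probably reflect uncorrected tile positions. In Etomo, choose Align Serial Sections / Blend Montages, keeping each mdoc beside its MRC. Check microtubules at the seams and correct any remaining steps in Midas before reblending.

PixelSpacing in the mdoc is in ångströms and already includes binning. Divide by ten and enter it as nanometres under Image, Properties in Fiji, allowing for any further binning.

For 5% accuracy, verify that value against a grating replica imaged at the same magnification and binning, at eucentric height. A 2,160 lines/mm grating has a 463 nm period, and you should measure across at least ten. You can trace filaments with the segmented line tool now and rescale afterwards.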